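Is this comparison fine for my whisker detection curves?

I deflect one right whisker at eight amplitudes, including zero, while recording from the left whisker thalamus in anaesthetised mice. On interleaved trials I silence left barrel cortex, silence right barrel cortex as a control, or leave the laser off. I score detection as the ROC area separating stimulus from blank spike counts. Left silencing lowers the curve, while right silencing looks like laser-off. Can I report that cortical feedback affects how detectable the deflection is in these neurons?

Best answer: Yes, your comparison suits that claim.

The opposite hemisphere becomes a doubtful control when an animal is reporting whether it felt something. Silencing one side can then tilt its decision, toward "no" if contralateral to the stimulus and toward "yes" if ipsilateral. Labs have had mixed results with this, so people running such tasks should add bilateral silencing and check whether the biases cancel.

Your mice are anaesthetised, and your detection score comes from spike counts. No animal is choosing an answer, so there is no report to bias and no need for a bilateral condition to cancel it.

Go ahead with the usual analysis. Compute ROC area at each amplitude using blanks from the same laser condition, since silencing may alter spontaneous firing. Take paired differences between left silencing and laser-off, and show right silencing alongside as your control. Summarise with confidence intervals that treat the mouse as the unit of replication. Then state the conclusion as you have, in terms of detectability in thalamic neurons under anaesthesia.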